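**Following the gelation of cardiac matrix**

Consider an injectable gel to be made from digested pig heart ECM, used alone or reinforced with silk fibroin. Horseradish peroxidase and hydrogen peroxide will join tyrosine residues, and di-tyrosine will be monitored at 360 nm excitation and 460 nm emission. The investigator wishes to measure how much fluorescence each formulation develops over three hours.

Baseline subtraction assumes that the background survives the reaction unchanged. Pepsin-digested bovine meniscus violates this assumption: its signal declines for some ten minutes before recovering slightly, and the decline grows with peroxide dose. Neither an initial reading nor a well lacking peroxide records this loss.

Because the behavior is established only for meniscus, cardiac matrix should be screened first. Triplicate matrix-only wells receive both reagents, controls receive water in place of peroxide, and silk verifies reagent activity. Readings are taken before and immediately after addition, then at 2-minute intervals for 30 minutes. A fall below the controls exceeding replicate scatter identifies a dip, though not its cause.

Where no dip appears and silk brightens, ordinary subtraction stands. Where one appears, the matrix-only curve is referenced to its minimum and the drop is stated separately, a practice whose relative accuracy remains unmeasured.

In the main experiment, include fully treated matrix at each working concentration. Reference silk and blends to their first readings, and judge every blend against the sum of its separately measured components.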